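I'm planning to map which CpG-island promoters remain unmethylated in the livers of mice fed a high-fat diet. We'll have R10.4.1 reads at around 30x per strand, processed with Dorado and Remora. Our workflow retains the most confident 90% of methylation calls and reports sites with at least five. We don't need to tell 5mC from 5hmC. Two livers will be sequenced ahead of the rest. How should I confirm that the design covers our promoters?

Use the first two livers to count the promoter sites that survive filtering. Mean coverage will underestimate dropout, because the confidence filter takes a disproportionate share of calls from islands, promoters and GC-rich regions, in mouse as well as human. Unmethylated sites, the ones you want, also go missing far more often than fully methylated ones.

1. Set one confidence threshold across the genome. Record total and passing calls at every site, keeping or pooling strands exactly as you will in the final analysis.
2. Group sites by genomic context, with your promoters as their own group. In each, count sites that have at least five calls before filtering and fewer afterward. This is the most important number, and its size at your depth has to be measured.
3. Report sites that never had five calls separately. The filter did not cause those gaps.
4. Flag surviving sites that lost more than the genome-wide 10% of their calls. In human CpG-rich promoters, precision in calling such sites methylated is roughly 7 to 10 percentage points below that for those promoters overall. The size may differ in your mice.
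5. Use passing calls at your targets for any power calculation.

Rockfish is the alternative caller, because it keeps every call. In human data it recovers about five percentage points more of the unmethylated sites and is more accurate at flagged CpG-rich promoter sites. It won't fill every gap, as about half of the missing unmethylated sites are missed without a filter too. It is also computationally costly. Its inability to separate 5mC from 5hmC doesn't matter for your question. Whether extra sequencing would rescue the lost sites is unknown.

If few promoter sites are lost or flagged, run the remaining livers as planned and report the loss. If many are, switch to Rockfish and repeat the count to see your own gain.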